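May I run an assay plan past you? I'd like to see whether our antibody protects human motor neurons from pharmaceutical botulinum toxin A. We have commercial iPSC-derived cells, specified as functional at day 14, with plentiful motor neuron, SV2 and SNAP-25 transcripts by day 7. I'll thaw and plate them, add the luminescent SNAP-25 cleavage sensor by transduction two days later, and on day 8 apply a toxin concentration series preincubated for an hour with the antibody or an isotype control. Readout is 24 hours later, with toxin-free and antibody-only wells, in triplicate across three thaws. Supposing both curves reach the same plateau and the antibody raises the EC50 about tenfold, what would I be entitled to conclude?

For the sensor to respond, toxin has to bind the neuron, be taken up, deliver its light chain into the cytosol and cleave SNAP-25. So your readout covers the whole intoxication pathway, and an antibody that reduces the amount of effective toxin should move the curve to the right.

The thing I pause over is dosing on day 8, when the cells are specified as functional at day 14. Younger neurons might take up less toxin, and SV2 and SNAP-25 transcripts alone wouldn't prove that the machinery works. But in the outcome you describe, the isotype arm gives a full concentration response, which shows that it does work. Might the cells be more sensitive a week later? Possibly, and that would affect the absolute EC50. Here, though, you're taking a ratio between two arms with cells of the same age from the same thaws. Lower sensitivity would push both curves to the right, and wouldn't create a tenfold gap between them. So I wouldn't delay the experiment for that.

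The isotype control covers nonspecific effects of adding immunoglobulin, and the antibody-only wells cover effects on the cells or baseline signal. The shared plateau also fits nicely, since the sensor can still respond fully once there is enough toxin to overcome the antibody. A tenfold shift across three thaws is well beyond ordinary scatter for this kind of assay.

You'd be entitled to conclude that your antibody neutralises toxin A and protects these human iPSC-derived motor neurons from SNAP-25 cleavage, with about ten times as much toxin needed for the same effect. Report the EC50 ratio with its confidence interval, along with the antibody concentration, the one-hour preincubation and the day 8 dosing.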